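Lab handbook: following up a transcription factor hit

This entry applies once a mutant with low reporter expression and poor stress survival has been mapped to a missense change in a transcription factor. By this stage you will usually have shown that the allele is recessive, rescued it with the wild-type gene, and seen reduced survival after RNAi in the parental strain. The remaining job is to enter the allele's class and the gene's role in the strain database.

1. Leave the class blank initially. A repressor that can no longer be switched into an activator can give all these results.
2. Knock down the gene in mutant and parent, with empty-vector controls. Reporter recovery in the mutant shows that its product causes the defect.
3. Confirm depletion, because otherwise an unchanged reporter tells you nothing.
4. Score survival separately, because removing the factor can still prevent protective induction.
5. Record the gene's role from target expression in nulls versus wild type, stimulated and unstimulated, because missense protein may behave abnormally.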